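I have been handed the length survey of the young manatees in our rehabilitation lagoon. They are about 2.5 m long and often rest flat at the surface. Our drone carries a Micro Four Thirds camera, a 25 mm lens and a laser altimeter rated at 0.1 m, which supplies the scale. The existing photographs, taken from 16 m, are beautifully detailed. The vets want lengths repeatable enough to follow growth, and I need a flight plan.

Any percentage error in height becomes my percentage error in length. Tilt and bad returns over water can make the effective height error 0.3–0.4 m despite the rating. That is about 2% at 16 m but under 1% at 45 m, and for straight animals it should outweigh pixel and posture errors. I'll start at 45 m, expecting two to three times better precision and similar mean accuracy. Those figures are inferred from limited dolphin evidence, so I'll check the scatter on a float of known length over separate hovers at both heights.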